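In day-one adult hermaphrodites of the worm C. elegans, brief fixation in 95°C water removes most visible gut autofluorescence under 488 and 561 nm excitation, while several fluorescent protein reporters stay bright and in place. Imaging live on the assumption that heat destroys all reporters therefore leaves avoidable background. Why the autofluorescence falls is unknown.

Survival varies by reporter. SID-2 (plasma membrane), MEL-28 (nuclear pores) and LGG-1 (autophagic membranes) fusions keep their brightness and position. PGL-1 (P granule) and ACT-5 (actin) fusions keep their position, though actin signal can dim. Several cytoplasmic, peripheral membrane, nuclear interior and mitochondrial reporters dim or lose their pattern, sometimes becoming disorganized while staying bright. Membrane anchoring may favor survival, but each fusion's own stability could matter instead, so check every reporter, even a membrane protein.

1. Split one plate of your reporter strain and one of untagged worms into live and fixed groups, aiming for about five worms per group.
2. Fix with 95°C water in a 1.7 ml tube. Leave out the paralytic levamisole, which can distort nuclei during fixation. The best volume and timing aren't established, so compare exposures, first trying about 1 ml of preheated water for a few seconds to a minute, followed by prompt cooling.
3. Immobilize the live worms in 3 mM levamisole. Mount all groups on grooved 10% agar pads and seal the coverslips with beeswax.
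4. Image on the same day with identical acquisition and display settings. Judge background in the untagged worms, and judge reporter pattern and brightness away from autofluorescent gut granules.

Run the same check for larvae, males, aged or stressed worms, other fluorophores, and blue or ultraviolet channels, where the effect isn't established. Fixed worms keep at 4°C with sodium azide for at least six months with little signal change, but confirm this for your reporter.

Live imaging remains right for time-lapse work, recovering worms, studying gut granule fluorescence, or reporters that don't overlap the gut. It is also right for studying the shape of the gut lumen, which heat rounds from a ribbon into a tube, or the excretory canal, which appears to collapse. Validate any intensity ratio against live worms before measuring it in fixed ones.

If background persists in your check, try adjusting the heating and retest. If the reporter disperses, becomes disorganized or fades too much, image live and try separating the signals optically. If it only dims but contrast improves, use fixation to judge location, not amount. If background falls and the reporter stays bright on its usual structure, use heat fixation.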